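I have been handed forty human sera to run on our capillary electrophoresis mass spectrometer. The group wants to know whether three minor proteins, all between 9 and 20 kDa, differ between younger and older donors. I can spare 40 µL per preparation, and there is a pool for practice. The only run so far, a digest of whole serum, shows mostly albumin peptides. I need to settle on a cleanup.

Most people would start with bicarbonate, some urea and a cautious 50% acetonitrile precipitation. But the bulk proteins come down between about 50% and 60%, so I would be stopping halfway. Salt also makes small proteins precipitate at lower percentages, so buffer could put my targets in the pellet before the albumin clears. Bicarbonate is only a suspect, but I have no need for it. Nor do I need urea, which may keep albumin dissolved, since acetonitrile already partly unfolds proteins.

So I will mix 40 µL of serum with 40 µL of pure water, then add 120 µL of acetonitrile to reach 60%. I will bath-sonicate for 10 minutes at 20 °C, spin at 12,000 × g for 10 minutes and vacuum-dry the supernatant.

The evidence on salt is only qualitative, so the pool goes first, at 45–70% in five-point steps. I want stained gels and individual target blots of both fractions, and I will take the lowest percentage that separates them. Failing that, I will add more water. Intact proteins spiked before and after precipitation will tell me the recovery.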